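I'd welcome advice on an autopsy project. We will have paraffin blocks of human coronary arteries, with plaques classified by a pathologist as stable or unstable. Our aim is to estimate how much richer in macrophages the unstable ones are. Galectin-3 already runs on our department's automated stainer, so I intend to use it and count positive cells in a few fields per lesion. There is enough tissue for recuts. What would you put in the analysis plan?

The main thing I would add is CD68 on the same sections. In human coronary plaques, many CD68-positive cells are negative for galectin-3, also called Mac-2, and that share is larger in unstable plaques than in stable ones. You would undercount most heavily in the very group you expect to be richer. A real excess could look smaller, disappear or even point the other way.

Here is how I would proceed.

First, double-stain recuts from both categories for CD68 and galectin-3, with a nuclear counterstain. Run matched IgG controls alongside them.

Second, replace the selected fields with counts over the complete plaque cross section. Tally cells bearing both markers and cells bearing either one alone, and sample the two categories in the same way.

Third, specify two outcomes. One is CD68 content, for example positive cells per unit of plaque area. The other is the number of double-positive cells divided by the number of CD68-positive cells. Compare stable with unstable lesions on each. The first tells you how abundant the cells are, and the second tells you how many of them your routine stain would have caught.

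Fourth, assess whether CD68 coincides with smooth muscle actin, because smooth muscle cells can acquire CD68. Staining of advanced human plaques gives no sign that this explains the missed cells, but such cells can lose actin, so a negative result leaves the matter open. Establishing origin would take lineage tracing, which these stains cannot supply. Avoid the phrase "total macrophages" even for CD68.

Galectin-3 could serve alone only if your own material showed a high, similar positive fraction in both categories and few galectin-3-positive cells without CD68. That is unlikely for this comparison. Budget for double staining throughout, and state your estimate as a difference in CD68-positive cells, with the galectin-3-positive fraction reported separately.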